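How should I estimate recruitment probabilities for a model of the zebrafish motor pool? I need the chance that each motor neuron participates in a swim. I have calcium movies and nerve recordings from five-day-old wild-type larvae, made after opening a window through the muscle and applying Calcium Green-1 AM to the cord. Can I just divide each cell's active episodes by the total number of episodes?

The window through the muscle is what matters here. It may have admitted dye to interneurons and cut motor axons, so your probabilities could describe a mixed, damaged population.

Collect new movies with the muscle intact, since uptake through its motor axons is the probable source of selectivity. Take up 50 µg of indicator in 20 µL of Pluronic F-127:DMSO (1:4) and dilute fiftyfold with Ringer's. With larvae in 0.02% tricaine, remove just the midbody skin, left and right. Incubate for an entire hour in darkness, rinse, paralyze with 0.1 mM α-bungarotoxin, and withdraw the tricaine before recording.

Score participation when background-subtracted fluorescence rises 10% above a ten-frame resting mean, adjusting for your noise. Then do your division. Keep silent cells, because dropping them inflates the probabilities.

Allow for missing roughly a sixth of local motor neurons and including a few percent of other cells. Those are tentative Rhod-2 estimates, which you can check with Rhod-2 AM in GFP-labeled motor neurons. If your model requires certain identities, use genetic labeling.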